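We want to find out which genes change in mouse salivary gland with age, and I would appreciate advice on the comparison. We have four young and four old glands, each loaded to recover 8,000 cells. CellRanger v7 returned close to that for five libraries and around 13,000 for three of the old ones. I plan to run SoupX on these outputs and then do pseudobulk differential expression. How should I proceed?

Check those three large libraries first. Empty droplets counted as cells can multiply SoupX's estimate, and the resulting overcorrection could masquerade as expression lost with age. Wherever a log UMI histogram shows a separate low peak, rerun with `--force-cells=9600`, going higher if that peak vanishes entirely. Then remove its remainder at each library's own trough, sparing populations with distinctive markers. Recluster and run SoupX with the full raw matrix. Because the margin is only a rough guide, verify that nearby caps give similar estimates before building your pseudobulk profiles.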